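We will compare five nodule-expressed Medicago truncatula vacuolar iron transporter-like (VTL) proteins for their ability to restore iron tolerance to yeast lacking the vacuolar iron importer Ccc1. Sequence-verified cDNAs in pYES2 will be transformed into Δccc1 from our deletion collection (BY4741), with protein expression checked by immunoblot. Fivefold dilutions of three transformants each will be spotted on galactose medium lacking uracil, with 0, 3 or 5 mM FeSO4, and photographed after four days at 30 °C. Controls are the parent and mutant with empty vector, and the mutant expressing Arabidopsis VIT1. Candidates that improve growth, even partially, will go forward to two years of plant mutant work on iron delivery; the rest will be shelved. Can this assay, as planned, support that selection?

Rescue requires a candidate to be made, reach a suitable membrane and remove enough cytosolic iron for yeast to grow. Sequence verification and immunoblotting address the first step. The last step is harder to vouch for, because how much iron removal counts as enough depends on the yeast. The empty-vector strains will show that the plates are selective, and VIT1 that one effective transporter can overcome them. Neither tells us whether BY4741 will register the smaller contribution a VTL might make. Extra transformants share its genotype and cannot answer that either.

So the choice of background could decide which genes are shelved. Whether it does, and in whose favour, is beyond deduction and has had to be tested experimentally. The W303 derivative DY150 can reveal partial Δccc1 rescue by plant VTLs that show none in BY4741. This is based on very few proteins and the reason remains uncertain, but a false negative here would be expensive and a second strain is cheap.

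My answer is that the present design is insufficient for the selection. Put the five constructs into DY150 Δccc1 as well, with parent, empty-vector and VIT1 controls of that lineage, and compare the two backgrounds on the same batch of medium. Rescue confined to DY150 would identify exactly the candidates the original plan would have lost. Take forward anything that reproducibly improves growth in either host, and shelve nothing until that comparison is complete.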